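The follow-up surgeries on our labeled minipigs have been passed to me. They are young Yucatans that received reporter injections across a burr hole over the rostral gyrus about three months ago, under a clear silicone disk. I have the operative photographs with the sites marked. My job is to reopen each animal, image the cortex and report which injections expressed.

A quick tally of glowing spots would count hidden injections as failures. These skulls have been remodeling for three months, so the lateral cortex that was originally exposed is probably under bone now. Medial sites should still show, and I cannot be sure about central ones.

I will navigate by the photographed vessels, since they stay with the cortex. After imaging the medial sites, I will trace each missing site's vessels to the rim and record the rim's position. Then I will extend the hole laterally, resecure the disk and look for fluorescence. If everything is cloudy, I will check for a membrane beneath the disk, remove it and fit a new disk.

I will score a site as negative only when its cortex is in clear view and dark. Anything still covered will be listed as unassessed.

I have no reliable figure for the shift, so I will compare old and new site-to-rim distances wherever the photographs allow. For the next pigs, I will recommend a front-to-back row in the medial half, clear of the sinus and its veins.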